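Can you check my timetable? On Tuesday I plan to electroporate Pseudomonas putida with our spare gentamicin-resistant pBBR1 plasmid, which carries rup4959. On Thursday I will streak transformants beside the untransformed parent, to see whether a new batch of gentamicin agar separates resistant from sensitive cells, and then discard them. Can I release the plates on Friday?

You will be choosing clones by resistance alone, which can conceal damage elsewhere in a plasmid. Indeed, this construct reportedly rearranges after electroporation, by an unknown process. In morphology work that could produce misleadingly smooth colonies, so one would allow time for mating, scoring 50 exconjugants and checking plasmids.

To mislead you, though, the damage must affect something you are measuring. You need only resistance, and any transformant that you select has it, whether or not its cyclase works.

Keep your timetable. Electroporate, select on your current plates, and streak both strains on the new batch at 30°C. Release it on Friday if the transformant grows and the parent does not.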